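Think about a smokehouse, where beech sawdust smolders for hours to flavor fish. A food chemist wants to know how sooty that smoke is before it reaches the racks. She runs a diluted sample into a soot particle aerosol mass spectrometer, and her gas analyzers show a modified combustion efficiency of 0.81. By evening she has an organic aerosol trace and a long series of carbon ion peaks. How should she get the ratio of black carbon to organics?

You will be tempted to add up all those peaks, since pure carbon sounds like soot. But the laser can apparently char the organics in this kind of smoke, and the instrument then detects carbon of its own making. Your answer could be ten times too large.

So count to four and stop. Keep C₁⁺, C₂⁺, C₃⁺ and C₄⁺. Why not the customary five? Because C₅⁺ is the worst offender. Subtracting the laser-off spectrum won't rescue you either, since the extra ions exist only with the laser on.

Estimate C₁⁺ from C₃⁺ using the calibrant's ratio, as organics also contribute there. Add the four signals in nitrate-equivalent mass. Divide by the product of collection efficiency and a relative ionization efficiency calibrated on those same ions. Then divide by the organics measured during the same laser-on periods.

Remember that charring is unproven, and the modest evidence concerns the ratio rather than absolute mass. Our chemist should collect filters and compare her answer with thermal-optical elemental carbon divided by 1.8 times the vapor-corrected organic carbon.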